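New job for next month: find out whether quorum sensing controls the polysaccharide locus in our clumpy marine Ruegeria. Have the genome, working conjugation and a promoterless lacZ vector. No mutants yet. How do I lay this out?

Build the reporter and the quorum sensing deletions in parallel, then test whether adding the signal back rescues any change.

In week one, find the luxI and luxR homologs, including solo receptors, and clone about 400 to 500 bp upstream of the main polysaccharide operon into your lacZ vector. Start in-frame synthase and receptor deletions with a sacB suicide vector, allowing four to six weeks. Multiple synthases may require a combined mutant. Keep the clumpy background, since removing the polysaccharide could change its regulation.

Meanwhile, run a wild-type time course beside the empty vector, and check for acyl homoserine lactones with an Agrobacterium biosensor. Expressing the AiiA lactonase gives an early test and a fallback if deletions stall.

Then compare wild type, both mutants and the synthase mutant given wild-type supernatant extract or the matching synthetic signal at about 0.1 to 5 µM, with solvent controls. Harvest three whole cultures per time point, wash, sonicate and normalize LacZ to protein, because clumps spoil optical density and marine salts precipitate in Z buffer.

A shift that signal reverses in the synthase mutant, but not the receptor mutant, is good evidence of control. Finish by complementing the receptor and checking that polysaccharide production follows the reporter.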